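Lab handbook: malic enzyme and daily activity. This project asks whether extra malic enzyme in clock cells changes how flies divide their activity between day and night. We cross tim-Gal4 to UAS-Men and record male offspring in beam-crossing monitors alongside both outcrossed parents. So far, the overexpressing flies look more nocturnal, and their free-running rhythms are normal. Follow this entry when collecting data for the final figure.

1. Cross tim-Gal4 to UAS-lacZ and UAS-luciferase too. Even unrelated proteins can shift day/night activity with this driver while sparing period and rhythm strength. Neither parent makes a Gal4-driven protein, so neither reveals this.
2. Add a catalytic mutant cross, the outcrossed driver and every outcrossed UAS line, making nine genotypes. Match background, copy number and, where possible, vector and insertion site, so that protein identity is what varies.
3. Record about 32 males per genotype simultaneously, so conditions match, for five light-dark days and at least four in darkness.
4. Calculate (D − N)/(D + N) from each fly's mean day and night activity, separately for each lighting condition. Inspect D and N too, since either moves the index.
5. Compare each unrelated protein with its parents to measure the artifact.
6. Run ANOVA with Tukey's test. Claim specificity only if malic enzyme consistently differs from both unrelated proteins and its parents, and UAS-only differences cannot explain it.
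7. Credit catalysis only if it also differs from the mutant at comparable protein levels, because enzymes can act through binding.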